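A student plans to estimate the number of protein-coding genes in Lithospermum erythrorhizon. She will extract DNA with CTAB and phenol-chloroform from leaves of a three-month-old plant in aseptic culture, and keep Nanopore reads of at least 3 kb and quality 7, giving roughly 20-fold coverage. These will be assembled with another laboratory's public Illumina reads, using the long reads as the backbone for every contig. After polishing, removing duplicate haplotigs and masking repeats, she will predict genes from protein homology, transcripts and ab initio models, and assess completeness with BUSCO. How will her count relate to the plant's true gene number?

Her count will respond to anything in the assembly that looks like a gene, so it is worth asking whether foreign DNA could contribute. CTAB extracts microbial DNA too, and a single assembled bacterial genome could add thousands of predictions without lowering BUSCO completeness. However, her leaves come from aseptic culture, and a hidden endophyte would need enough long-read coverage to assemble. The public Illumina reads have a less certain history, but every contig needs a backbone from her own Nanopore reads. Contaminants found only in the public data therefore have almost no route in. I would expect their contribution to be negligible.

The predictor can also count one gene twice, or miss it. Retained haplotypes, split models and transposon genes raise the total, while collapsed paralogues, residual frameshifts and gaps lower it. She is addressing the main sources through haplotig removal, masking, polishing and combined evidence. A badly inflated or depleted assembly would generally show many duplicated, fragmented or missing BUSCOs, although some duplicates will be real. At 20-fold coverage with short-read correction, I would expect modest errors in both directions.

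Her count should be a reasonable estimate of the plant's true gene number, as a rough guide within 10–20%, with no reason to expect substantial inflation by other organisms. She can go ahead and report it as the number of predicted protein-coding genes, alongside the BUSCO breakdown and the fraction supported by transcripts or homology.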